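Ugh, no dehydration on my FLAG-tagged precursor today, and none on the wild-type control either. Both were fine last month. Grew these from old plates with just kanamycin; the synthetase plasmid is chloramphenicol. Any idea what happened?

Your cells have most likely lost the synthetase plasmid. Kanamycin alone doesn't select for it, and cells that drop a large, burdensome enzyme soon take over. That would explain why the wild type failed too, so there's no reason to blame the FLAG tag.

Cotransform both plasmids into fresh cells, and keep both antibiotics in the plates, starters and expression cultures, typically 50 µg/mL kanamycin and 25 to 34 µg/mL chloramphenicol. Last month's glycerol stock is also fine if it was made under double selection. Run the wild type alongside again.

To confirm the cause overnight, streak today's culture or the old colonies on kanamycin alone and on both antibiotics.

- Little or no growth on the double plate means plasmid loss. If your strain carries pLysS or pRARE, use colony PCR for the synthetase instead, since those also confer chloramphenicol resistance.
- Similar growth on both suggests that the plasmid is there but expression has failed, which also happens with cells from old plates. Fresh transformants usually fix that too.
- If fresh transformants still give no dehydration, look for soluble synthetase on a gel, check the induction temperature against last month's, and sequence the plasmid.

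Once it works, freeze glycerol stocks from an uninduced culture and use plates no more than a week or so old. Keep today's peptide, as it makes a handy unmodified standard.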